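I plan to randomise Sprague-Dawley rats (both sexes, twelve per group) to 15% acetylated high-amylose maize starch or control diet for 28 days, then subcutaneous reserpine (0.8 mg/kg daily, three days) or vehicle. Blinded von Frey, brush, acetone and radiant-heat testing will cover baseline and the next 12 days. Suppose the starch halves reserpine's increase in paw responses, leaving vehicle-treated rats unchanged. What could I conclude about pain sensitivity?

Reserpine depletes monoamines and causes sluggishness and rigidity as well as hypersensitivity, and all four tests depend on the rat moving its paw. Fewer responses could therefore, in principle, reflect a rat that is less able to respond.

For that to explain this result, the starch would have to impair movement. The vehicle-treated rats are unchanged on the same diet, which argues against general sedation, weakness or blunted sensation. Reserpine's own motor effects are shared by both diet groups, and they tend to suppress responding, whereas the measured effect of reserpine is an increase. The control-diet rats are evidently able to withdraw briskly. What remains is that the starch selectively worsens reserpine's motor effects enough to mask half of the increase. There is no particular reason to expect that from a fermentable starch, and the starch-fed reserpine rats still respond more than their vehicle controls. Motor suppression is also strongest around dosing and eases afterwards, while testing extends over 12 days. It is an unlikely explanation for a halving across that period.

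The straightforward interpretation stands. With randomised groups and blinded testing, you could conclude that feeding 15% acetylated high-amylose maize starch beforehand reduces reserpine-induced pain hypersensitivity by about half, without detectably altering normal sensitivity. Von Frey reports punctate mechanical sensitivity, brush reports dynamic mechanical allodynia, acetone reports cold allodynia and radiant heat reports heat hyperalgesia, so the claim applies to each modality that shows the reduction.

The supporting statistic is the diet-by-reserpine interaction, analysed with repeated measures over time and sex included as a factor, and reported with its confidence interval. The finding would be partial protection against the development of evoked hypersensitivity in this model.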